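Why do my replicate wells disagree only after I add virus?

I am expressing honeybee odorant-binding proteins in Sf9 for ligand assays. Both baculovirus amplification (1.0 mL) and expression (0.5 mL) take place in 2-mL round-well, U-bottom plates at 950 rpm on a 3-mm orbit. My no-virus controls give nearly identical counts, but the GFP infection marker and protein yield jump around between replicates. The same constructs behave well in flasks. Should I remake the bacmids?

Counts from uninfected wells say little about whether infected cells stay suspended. Infection makes Sf9 swell, and a cell's sinking rate follows its diameter squared, so being 25% wider means falling about 60% faster. At 950 rpm your controls can look perfect while the producing cells pile up below.

Test that before touching the bacmids. Stop a plate containing swollen cells, look underneath at once, and sample near the top of a well. Pipette to resuspend and sample at the same height. More cells in the second sample points to settling.

The fix for your plate and orbit is about 1,200 rpm at every stage. Repeat the amplification at that speed too, since your present stocks may already be uneven. The same setting applies if you switch to Hi5, which can settle even without infection.

This figure is one lab's working value, so repeat the suspension check, watch viability, and make sure the seal stays dry. Then compare titers and yields with your flasks. If GFP still shows weak wells, a second amplification can even them out.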